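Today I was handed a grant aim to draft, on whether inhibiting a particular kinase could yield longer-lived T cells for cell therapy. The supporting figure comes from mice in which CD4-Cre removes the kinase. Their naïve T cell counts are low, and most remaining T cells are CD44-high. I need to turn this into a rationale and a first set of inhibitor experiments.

My rationale depends on those CD44-high cells being mutant. With naïve cells disappearing, I should first suspect that rare undeleted cells expanded to fill the space. I will request genomic PCR for floxed and deleted alleles in sorted naïve and CD44-high subsets, both CD4 and CD8, from young and old animals. Youth and normal subset frequencies offer no guarantee. If the CD44-high cells kept the gene, the figure shows that kinase-deficient cells persist or compete poorly, and cannot support a claim of better memory. The aim must wait for those genotypes.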